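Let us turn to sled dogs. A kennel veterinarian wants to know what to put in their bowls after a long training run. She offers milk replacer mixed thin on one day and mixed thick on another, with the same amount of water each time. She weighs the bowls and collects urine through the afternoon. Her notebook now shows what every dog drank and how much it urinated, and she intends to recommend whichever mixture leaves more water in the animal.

She also needs to weigh the faeces. After hard exercise, a rich milk mixture may be poorly absorbed, even by animals that usually tolerate it, and unabsorbed sugar carries water out through the bowel. A dog can urinate less yet end up drier. So, for each mixture, collect every dropping, weigh it, dry it and weigh it again. Subtract that water from water drunk, along with urine and estimated panting losses, and compare each dog with itself. The evidence is slim and comes from people, so let those weighings decide.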